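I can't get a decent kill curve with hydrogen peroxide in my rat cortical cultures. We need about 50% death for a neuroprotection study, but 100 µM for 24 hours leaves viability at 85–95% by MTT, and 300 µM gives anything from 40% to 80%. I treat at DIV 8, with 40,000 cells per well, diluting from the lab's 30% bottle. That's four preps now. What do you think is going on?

Most likely your medium is destroying the peroxide before it can act. If you use Neurobasal with standard B27, it contains both pyruvate and catalase, so the effective dose varies with the medium's age and the time since feeding. Treat for 30 minutes in warm HEPES-buffered saline with glucose, calcium and magnesium, then return the saved conditioned medium and read at 24 hours. Try 10, 25, 50, 100, 200 and 400 µM, with a buffer-only control.

The next suspect is variation in density and glial content, since astrocytes clear peroxide quickly and keep reducing MTT after neurons die. Keep treatment volumes constant and stain for GFAP. If glia are plentiful, add 1–2 µM AraC around DIV 3.

The bottle may also have weakened. A 1:1,000 dilution of 30% stock should read about 0.43 at 240 nm in a 1 cm quartz cuvette. Replace it if it's much lower, and always dilute just before use.

On the next prep, run curves in buffer and your usual medium side by side. Much greater killing in buffer points to the medium. Check MTT against MAP2-positive cell counts once, to see whether glia are hiding neuronal loss. If the midpoint still drifts, titrate spare wells from each prep the day before, then test protection at two doses bracketing 50% death.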